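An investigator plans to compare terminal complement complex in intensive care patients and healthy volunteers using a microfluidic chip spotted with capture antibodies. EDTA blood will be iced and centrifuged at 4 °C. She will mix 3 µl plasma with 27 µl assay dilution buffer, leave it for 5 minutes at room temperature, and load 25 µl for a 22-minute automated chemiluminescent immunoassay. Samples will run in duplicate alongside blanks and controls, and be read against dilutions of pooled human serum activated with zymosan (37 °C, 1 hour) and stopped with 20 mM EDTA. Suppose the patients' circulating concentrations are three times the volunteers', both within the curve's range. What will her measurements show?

The chip captures terminal complement complex and produces light according to the amount bound. Zymosan-activated serum is rich in the soluble complex, so its dilutions provide a curve for converting that light into concentration. In the blood samples, EDTA chelates the calcium and magnesium needed for complement activation, and cold handling slows it further. Five minutes at room temperature after dilution should add very little complex.

The samples are plasma and the calibrator is serum, so it is reasonable to ask whether other plasma components could shift the signal. However, 3 µl in a total of 30 µl is a tenfold dilution, which substantially weakens such interference. Both groups also supply EDTA plasma, handled identically and read against the same curve, so any remaining proportional bias cancels in the comparison. If recovery were 80%, for example, true values of 1 and 3 would read as 0.8 and 2.4, leaving the ratio intact. Distorting it materially would take a large background signal or interference that differed strongly between groups even after dilution, and nothing here points to either.

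Both groups fall within the curve's range, so neither saturation nor the detection limit should compress the difference. Her measurements will show terminal complement complex concentrations about three times as high in the patients as in the volunteers, allowing for ordinary assay scatter.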